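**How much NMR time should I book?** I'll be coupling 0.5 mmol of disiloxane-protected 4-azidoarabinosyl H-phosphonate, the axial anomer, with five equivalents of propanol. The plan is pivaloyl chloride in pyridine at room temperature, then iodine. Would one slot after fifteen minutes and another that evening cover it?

**Best answer.** Your timetable assumes that the medium is only a spectator. Anything present in such excess can have substantial side effects. In microscopy, the concentrated iohexol that clears tissue also dims some of the dyes being imaged, by an unknown mechanism.

Here the interference is understood. Pyridine can displace the activated anomeric phosphorus group, giving an N-glycosyl pyridinium salt as a major by-product. Vanishing starting material would then overstate your success.

Replace it with hindered 2,6-lutidine, and schedule for a slower reaction. Book ³¹P spectra early on, the next morning and at about 22 hours. Stop when coupling is complete, because waiting opens the disiloxane. Oxidise with iodine in 50:1 lutidine/water for one hour at 0 °C, and book a final slot after chromatography, expecting about 40% yield.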